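Normal blood tests in a sick mouse might persuade you that its heart was unharmed. Yet when illness comes days after a damaging dose, markers of heart injury can peak while the animal still looks healthy. By the time you bleed it they have gone, probably because the leak has eased and the blood clears them quickly.

You could misjudge sooty mangabeys just as easily. Their stimulated blood cells make interferon in a short burst, while rhesus macaque cells keep going. Start trapping it for staining late, and the mangabeys seem barely to respond. Each negative result comes from arriving after the event.

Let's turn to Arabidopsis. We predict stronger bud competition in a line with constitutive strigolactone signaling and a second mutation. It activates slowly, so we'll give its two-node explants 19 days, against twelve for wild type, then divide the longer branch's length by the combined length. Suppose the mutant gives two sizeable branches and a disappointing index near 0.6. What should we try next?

Notice that we would have one observation at the end of a long process, and whatever rose and subsided on the way would be invisible. Inequality between the buds corresponds to the injury marker, and our genotypes, like the two monkeys, needn't sustain it equally long. In some lines of this kind, the leading branch stops, for unknown reasons, and the suppressed bud catches up. We could be about to abandon a correct prediction.

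That 0.6 is ambiguous until we know whether the branches grew together. Simply shortening the assay won't settle it, since fast lines can hand over within ten days. Repeat it, measuring both buds daily, and plot their lengths and the index against time. Buds that elongate together support weak competition. A second bud that starts only as the first slows, with an index that climbs and then drops, points to strong inhibition followed by release. Compare how often each pattern occurs in the two genotypes.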